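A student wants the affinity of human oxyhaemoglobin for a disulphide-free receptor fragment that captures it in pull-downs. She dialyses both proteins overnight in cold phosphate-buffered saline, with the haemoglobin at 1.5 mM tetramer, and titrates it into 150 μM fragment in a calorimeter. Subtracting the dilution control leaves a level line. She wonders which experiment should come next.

Most people would change the temperature, but that helps only if the proteins can still bind. Binding heat requires intact surfaces. Oxyhaemoglobin generates superoxide and peroxide, and exposure grows with concentration and time, so an unprotected night at millimolar strength could erase the signal even at 4 °C. It follows that protection must begin before the wait. She should dialyse fresh proteins with 1 mM β-mercaptoethanol, repeat, and subtract a haemoglobin-into-dialysate blank. The oxidative explanation is unproven, but testing a known binder against both preparations can expose a handling fault.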